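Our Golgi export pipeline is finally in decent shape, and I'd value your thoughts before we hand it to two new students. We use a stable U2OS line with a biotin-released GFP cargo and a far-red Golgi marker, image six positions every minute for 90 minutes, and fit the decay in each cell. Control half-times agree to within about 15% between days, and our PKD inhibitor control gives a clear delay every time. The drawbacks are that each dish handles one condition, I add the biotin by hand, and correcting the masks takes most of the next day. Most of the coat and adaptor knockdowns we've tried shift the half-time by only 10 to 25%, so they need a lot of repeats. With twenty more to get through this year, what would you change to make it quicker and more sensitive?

I'd move to glass-bottomed multiwell plates, with controls in every run, so that day-to-day variation largely cancels. Image every two to three minutes to cover more wells, after checking that subsampled movies give the same half-times. Add an equal volume of warm 2x biotin by multichannel pipette.

Next, automate the masks with Cellpose for cells and a threshold on the Golgi marker. Validate against your corrected movies, and have the students reject bad cells by fixed rules instead of redrawing.

For sensitivity, pilot AP-1 knockdown with and without 10 µM nocodazole, from four hours before release onwards, since microtubule-dependent tubules can drain the Golgi despite failed sorting. This may not hold in U2OS or for other factors, so mask all the scattered stacks and keep that arm if controls still export and the relative delay grows. Also add a surface staining time course by flow cytometry and a cargo with a sorting signal, because coat depletion often changes destination more than exit rate.

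Screen all twenty in three independent runs, comparing well medians with same-plate controls, then confirm hits with separate oligos.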